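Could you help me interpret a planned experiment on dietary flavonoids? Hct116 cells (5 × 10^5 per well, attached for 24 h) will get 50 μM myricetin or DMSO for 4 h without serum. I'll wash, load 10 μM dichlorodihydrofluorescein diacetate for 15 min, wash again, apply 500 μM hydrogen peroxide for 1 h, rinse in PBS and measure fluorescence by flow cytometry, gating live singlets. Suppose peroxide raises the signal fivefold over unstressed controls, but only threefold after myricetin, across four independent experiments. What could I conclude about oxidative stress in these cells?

Let's start with the size of the effect. Going from fivefold to threefold removes 40% of the total signal, or half of the peroxide-induced rise, assuming similar baselines.

Could myricetin simply be dimming the DCF? It absorbs mainly near 370 nm, well away from excitation at 488 nm and emission near 525 nm, and the light path through a cell is only about 15 μm. Absorption is therefore negligible. For collisional quenching, we can take a generous constant of roughly 100 per molar and 100 μM retained drug, which gives about 1%. We would need several millimolar, or unexpectedly tight binding to the dye, to lose 40%. After repeated washes and over an hour without drug, that is unlikely.

Could it be destroying the peroxide before the cells feel it? Assuming 1 mL of medium, we add 500 nmol. Our cells occupy roughly 1 to 2 μL, so at 100 μM they carry only 0.1 to 0.2 nmol of myricetin, thousands of times too little. The cells will consume much of the peroxide themselves during the hour, but both groups start with the same challenge, and DCF accumulates as a record of it.

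How can so little drug matter, then? The probe barely reacts with peroxide directly. It is oxidised through iron, haem and secondary radicals, which are far scarcer. Retained myricetin could plausibly intercept those radicals or bind the few micromolar of labile iron, and pretreatment might also strengthen cellular defences.

We can reasonably conclude that myricetin pretreatment reduces peroxide-induced intracellular oxidant activity, roughly halving the rise reported by DCF in live Hct116 cells. That supports an antioxidant effect under these conditions. It does not identify the mechanism or mean that peroxide concentration or oxidative damage was halved, and 50 μM is well above usual dietary plasma levels.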